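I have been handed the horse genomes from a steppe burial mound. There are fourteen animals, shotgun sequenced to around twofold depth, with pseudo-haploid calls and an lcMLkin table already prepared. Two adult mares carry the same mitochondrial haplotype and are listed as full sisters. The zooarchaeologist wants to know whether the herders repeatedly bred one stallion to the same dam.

That inference disappears if these mares are dam and daughter, which their ages and maternal line allow. The listing rests on k0, the estimated fraction of the genome with nothing shared by descent. In ancient humans it can come out high enough to disguise a parent as a sibling despite good coverage. I don't know how often horses are affected, so I'll look along the chromosomes before answering.

First I need b, the average of mismatches divided by overlapping SNPs among unrelated horses here. Then I'll calculate the mares' rate p in 1 Mb windows of n SNPs, widening them until sqrt(p(1−p)/n) is well below 0.25b. Either relationship averages 0.75b, so the shape is what counts. Dam and daughter stay at that level, while sisters also have long stretches at 0.5b and b. Secure pairs at similar depth will be my comparison.

I also want shared segments, covering almost everything for a dam and roughly three quarters for a sister, but that requires imputation and segment calling validated for horses. I'll inspect runs of homozygosity too, since close breeding shifts these expectations. Conflicting or noisy evidence means reporting only first-degree kinship.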